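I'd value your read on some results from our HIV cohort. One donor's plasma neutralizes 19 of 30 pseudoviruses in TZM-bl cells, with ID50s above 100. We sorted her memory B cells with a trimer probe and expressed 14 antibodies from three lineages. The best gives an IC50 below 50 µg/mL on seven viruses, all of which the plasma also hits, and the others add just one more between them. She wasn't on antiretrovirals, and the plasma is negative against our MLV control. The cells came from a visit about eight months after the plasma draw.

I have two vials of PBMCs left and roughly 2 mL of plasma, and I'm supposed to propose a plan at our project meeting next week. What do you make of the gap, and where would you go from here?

My best bet is that your sort missed an important lineage, since the antibodies cover only eight viruses against the plasma's 19. One trimer can miss specificities, and plasma antibodies may be rare among memory cells. The eight months could also contribute.

I'd propose mapping before thawing:

1. Inspect the curves, since plateaus below 50% get scored as resistance. If several plateau low, rescore the panel at absolute IC20, provided irrelevant antibody stays negative and weak neutralizers stay narrow. Matching coverage and a strong negative Spearman correlation with ID50 would suggest seeking more potent relatives of that antibody.
2. Test the pooled antibodies on the missed viruses, alongside plasma from the PBMC visit, if available, to check that breadth persisted.
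3. Deplete about 200 µL of plasma with your trimer, including a mock depletion. Remaining neutralization implicates the probe, while loss suggests undersampling.
4. Fingerprint the existing ID50s and confirm with epitope-mutant pseudoviruses, testing both plasma and antibody.
5. Sort one vial using two trimers from missed viruses, including IgA cells.

Reserve the last vial for B cell culture with direct neutralization screening, which avoids probe bias.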